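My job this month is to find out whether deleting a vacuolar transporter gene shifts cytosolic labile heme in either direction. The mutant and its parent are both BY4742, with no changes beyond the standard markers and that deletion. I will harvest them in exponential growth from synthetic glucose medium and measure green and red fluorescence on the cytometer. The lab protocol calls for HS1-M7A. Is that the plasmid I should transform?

The protocol's choice would need rethinking in a strain with functional Hap1, where M7A is often almost empty and has little room to show a fall. But BY4742 is an S288C derivative, and nobody has repaired its defective HAP1 allele. Mutant and parent match in that respect, and my growth conditions are those in which the familiar baseline holds. I can expect M7A at about 20-60% occupancy, with room on both sides. HS1 would be nearly saturated and would hide a rise.

I will run the ordinary references for each strain. Growth for 14-16 hours in 500 μM succinylacetone gives the empty one. For the full one, I incubate cells for 30 minutes at 30 °C in 100 μg/ml digitonin, 1 mM ascorbate and 50 μM hemin, and wash them. With R as eGFP/mKATE2, I will report occupancy as (R − R_empty)/(R_full − R_empty), repeating on another day because baselines vary. Any claim about total heme would need a separate assay.

I will transform both strains with M7A, as the protocol says.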